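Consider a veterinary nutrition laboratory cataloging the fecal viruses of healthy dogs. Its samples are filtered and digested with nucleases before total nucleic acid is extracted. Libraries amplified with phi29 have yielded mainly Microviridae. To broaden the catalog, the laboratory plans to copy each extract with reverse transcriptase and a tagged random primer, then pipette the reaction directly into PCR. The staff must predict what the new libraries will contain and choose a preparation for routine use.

The sensible starting prediction is that Microviridae will remain dominant. Phi29 favors small circular single-stranded genomes, but removing it helps only if its replacement lacks that preference. The proposed protocol, sequence-independent single-primer amplification (SISPA), recovers single-stranded DNA even without a second-strand reaction.

One plausible, unproven explanation is that reverse transcriptase accepts DNA templates, and single strands bind primers at temperatures too low to open duplexes. Unused tagged primer then travels into the PCR and tags the other end of each copy.

First, calculate how much primer can travel. Multiply its concentration in the reverse transcription by the volume transferred, and divide by the PCR volume. Moving 3 µl at 5 µM into 50 µl gives up to 0.3 µM, enough for ordinary priming. Purifying the reaction beforehand could thus change what is recovered.

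Second, prepare both library types from each of several dogs, so that differences between animals are not mistaken for effects of the protocol.

Third, match the preparation to the purpose. SISPA may return more viral reads. Phi29 may better serve a catalog of DNA genomes by giving longer, more complete assemblies with less ribosomal material.

Fourth, map against both local assemblies and a gut virus catalog, with RNA viruses included. Summarize families and genome types, and then recalculate with Microviridae and Caudoviricetes excluded, since these groups can conceal changes in the rest.

Fifth, assess abundance separately, because two methods with a common bias can agree and both be wrong. Suitable checks include quantitative PCR on unamplified extract, known single- and double-stranded spike-ins, and unamplified libraries designed to capture single strands, which standard libraries largely miss.

This guidance rests on sparse human stool evidence, and laboratories have had mixed results. Verify it in your own material, especially with other species, unenriched specimens, or protocols using heat denaturation and tagged Klenow extension.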